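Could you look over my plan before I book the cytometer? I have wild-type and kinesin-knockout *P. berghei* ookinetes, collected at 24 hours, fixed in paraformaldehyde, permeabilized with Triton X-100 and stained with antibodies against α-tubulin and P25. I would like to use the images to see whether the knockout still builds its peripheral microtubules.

Go ahead as planned. False darkness arises when intact, unfixed ookinetes keep out Tubulin Tracker Deep Red, and a short lysophosphatidylcholine treatment then lets it into some. Your cells are already fixed and opened with Triton, so that step is unnecessary.

Acquire both lines with identical settings, select ookinetes by P25, circularity and aspect ratio, and compare their peripheral staining. Labs have had mixed results on the exclusion itself, so let your own controls guide you: check that wild type shows the array and a control lacking tubulin antibody does not.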